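A microbiologist would naturally assume that the colony with the widest halo on oil-misted agar has the strongest surfactant. But halos also reflect how far molecules travel. A strain with a smaller halo can yield the most active extract, probably because its poorly soluble peptides stay put.

My imaging reading has a similar twist. Smoothing brain scans within anatomical boundaries averages fewer voxels than ordinary smoothing of equal width. If the accuracy score punishes blur, the method can win just by doing less. Both rankings reward something that nobody meant to rank.

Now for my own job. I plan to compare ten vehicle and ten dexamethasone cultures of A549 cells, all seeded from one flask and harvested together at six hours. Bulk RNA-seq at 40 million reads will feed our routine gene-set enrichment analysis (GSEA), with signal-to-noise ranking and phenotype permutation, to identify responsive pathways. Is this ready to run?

My ranking has an unintended input too: anything divided by its scatter looks bigger when measured more cleanly. Sister cultures may have so little dispersion that read count largely sets the scatter. Abundance would then flatter a gene as mobility flatters a surfactant, or light averaging a smoother. A few abundant responders could lift ordinary sets above a shuffled null that lacks such extremes, and I would chase false pathways despite my ten replicates.

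So the cultures can go ahead, but the permutation choice must wait. Cell lines vary, so I'll get edgeR dispersions from raw counts, compute scores after median-of-ratios normalization, and boxplot them by count in 1,000-gene bins. Flat spread, with dispersions mostly above 0.1, lets the routine stand. Steady widening means switching to unweighted preranked GSEA with gene-set permutation, and checking key hits in camera for the effects of gene correlation.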